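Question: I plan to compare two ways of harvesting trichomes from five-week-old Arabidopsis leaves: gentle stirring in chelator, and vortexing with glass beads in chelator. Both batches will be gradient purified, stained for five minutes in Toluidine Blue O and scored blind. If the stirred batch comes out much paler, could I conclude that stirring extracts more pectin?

Best answer: Your batches will differ in how battered their surfaces are, and your reagent has to get through those surfaces. Poor entry makes any response look weak. A greasy insecticide can seem inactive on waxy insects until a trace of surfactant is added, probably because it then spreads and penetrates better. Here the less damaged batch would be undercounted, and you might reject the gentler harvest for no reason.

So no. Vortexed trichomes mostly stain in five minutes, while stirred ones lag, probably because undamaged walls admit dye slowly. Give both at least an hour in 0.01% dye in the dark, after which both should be pinkish purple. Suspect depletion only if that long stain and a separate Ruthenium Red stain are both weak, and then confirm it chemically.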